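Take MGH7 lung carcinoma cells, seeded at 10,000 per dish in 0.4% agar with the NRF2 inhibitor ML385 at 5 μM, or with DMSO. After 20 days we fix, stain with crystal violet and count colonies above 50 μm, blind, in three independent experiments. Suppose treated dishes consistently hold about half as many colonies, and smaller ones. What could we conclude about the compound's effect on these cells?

One possibility is that ML385 simply kills some cells at plating. An early kill of half the cells would halve the count, but the survivors should then form colonies of normal size. Your smaller colonies point to a continuing effect on growth or survival, so acute toxicity alone is a poor explanation. A short viability assay would show whether it contributes.

The other materials seem unlikely to create the difference. Warm agar and matched DMSO stress both groups alike. Agar, serum and plastic may take up some of this hydrophobic compound, but that would weaken its effect. Fixative and crystal violet act after growth has ended, and staining background should be shared.

The 50 μm cutoff does link your two readouts, because slower growth leaves more colonies below the threshold. Half as many counted colonies therefore needn't mean that half as many cells started one.

You can conclude that 5 μM ML385 impairs anchorage-independent growth of MGH7 cells, roughly halving the number of scorable colonies and reducing their size. That fits a role for NRF2. Attributing it to NRF2 would need genetic knockdown or rescue, and calling it specific to anchorage independence would need an adherent comparison.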